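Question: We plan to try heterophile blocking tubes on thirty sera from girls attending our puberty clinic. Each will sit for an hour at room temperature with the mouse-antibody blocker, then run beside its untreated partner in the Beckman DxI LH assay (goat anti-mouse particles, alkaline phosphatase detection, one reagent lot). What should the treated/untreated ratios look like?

Best answer: Compare what goes into the serum with what the kit recognises. A treatment can only be assumed to subtract interference if it is otherwise invisible to the assay. If the assay can bind it, it may introduce a new error.

Your blocker is mouse antibody, and your particles capture mouse antibody. That is probably why these tubes can falsely raise Beckman LH, although the mechanism hasn't been established. If you expect ratios at or below one, you could mistake a jump for hidden hormone being revealed.

Expect most ratios near one and an irregular tail running from 2 to about 40. As a rough guide from thin evidence, a quarter may double or more, while large falls are uncommon. The same treated sera barely shift on Roche Cobas.

Run both aliquots on both platforms, and include several interference-free controls, since one could easily escape a sporadic effect. Plot the ratios on a log scale, and give the range and the fractions doubled and halved as well as the median. Flag changes beyond 2.8 times your replicate CV. A flagged rise seen only on the DxI points to the tube and must never go out as corrected LH.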